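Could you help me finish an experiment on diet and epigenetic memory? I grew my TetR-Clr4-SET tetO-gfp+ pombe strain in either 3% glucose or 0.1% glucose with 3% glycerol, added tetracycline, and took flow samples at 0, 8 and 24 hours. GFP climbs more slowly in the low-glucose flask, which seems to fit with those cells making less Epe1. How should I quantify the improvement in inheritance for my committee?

Your zero-hour samples decide whether you can claim one. Low glucose tends to leave this reporter less silenced before release, despite strengthening silencing beyond a native boundary. It is therefore a poor stand-in for epe1Δ. Few data support this, so see how large the effect is in your flasks.

Draw a fixed gate containing 99% of GFP-negative cells. Overlay the complete zero-hour histograms from both media, alongside an unsilenced control.

If the media match, divide each later off fraction by its starting value and plot against both hours and doublings. Glucose-limited cells divide slowly, which alone can prolong silencing.

If they differ, tell your committee that low glucose weakens initial silencing and that inheritance remains open. Neither that division nor counting doublings makes different starting chromatin comparable.

To pursue Epe1, blot for the protein and measure an ade6+ reporter just outside the mating-type boundary by RT-qPCR. After six hours in your low-glucose medium, expect roughly half the usual expression. That supports increased spreading, but does not demonstrate memory.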